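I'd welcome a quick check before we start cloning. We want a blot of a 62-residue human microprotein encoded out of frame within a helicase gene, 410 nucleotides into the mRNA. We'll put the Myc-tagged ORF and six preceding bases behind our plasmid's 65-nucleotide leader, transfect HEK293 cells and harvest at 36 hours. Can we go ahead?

You are treating a short consensus motif as a self-contained part. Such motifs can work differently once their wider surroundings change. With vector sequence replacing about 400 native bases, your blot could be blank even if cells normally make this protein.

Ribosomes can scan past an internal ORF cloned this way, whereas its native leader can promote expression despite adding upstream AUGs. The evidence is narrow and the cause unknown, so compare designs directly.

Alongside your construct, clone one reaching the transcript's 5′ end and another with that leader's upstream AUGs mutated, the likeliest to give a good yield. Hold the 3′ sequence constant, measure protein and mRNA, and verify any band with a start-codon mutant. Do all this by plasmid transfection, because mRNA delivery can understate the leader's benefit and cell-free translation can invert it.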